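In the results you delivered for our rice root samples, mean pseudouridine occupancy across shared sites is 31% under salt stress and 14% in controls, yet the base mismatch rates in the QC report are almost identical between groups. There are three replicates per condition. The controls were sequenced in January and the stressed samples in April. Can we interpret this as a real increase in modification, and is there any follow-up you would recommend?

Not yet, because treatment is completely confounded with sequencing date. A different Dorado model or modkit threshold between January and April could produce this doubling. The unchanged mismatch rates don't rule out a real increase, though. Overall rates are insensitive to pseudouridine, and with RNA004 even fully modified sites often show few mismatches. That may not hold at every site, so it needs checking chemically.

The first step is for us to compare kits and software records, then reprocess all six samples from raw signal with identical models and a fixed threshold. We should also compare calls at uridines expected to be unmodified, where an April rise would indicate background.

If the difference survives, sequence control and stressed RNA together, ideally with unmodified RNA covering the same sequences so we can subtract each site's false-positive rate, and confirm five to ten sites by bisulfite amplicon sequencing. Please keep any remaining RNA at −80 °C for this.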